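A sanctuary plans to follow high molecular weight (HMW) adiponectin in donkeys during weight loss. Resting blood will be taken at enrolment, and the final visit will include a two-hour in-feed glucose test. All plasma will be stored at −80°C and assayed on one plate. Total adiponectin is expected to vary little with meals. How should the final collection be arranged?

Variation between assay runs is the usual worry, but a single plate removes it. More troubling is that the expectation of stability belongs to a total, whereas the outcome is a component. Totals conceal parts that behave differently. Soon after tear gland removal, rats can blink less while a filament presses the eye but more as it lifts, so counting all blinks hides the reduction.

Total adiponectin could similarly hide a shift in HMW. In horses and ponies it does: a glucose meal raises HMW by about 20–50% in two hours, for unknown reasons. If donkeys respond alike, weight loss would get credit for the test's effect.

At both visits, therefore, withhold hay and concentrates for at least three hours and draw HMW before feeding. Never compare a post-test value with the enrolment value. To settle whether donkeys show the rise, also assay the two-hour plasma and examine each animal's same-day difference.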